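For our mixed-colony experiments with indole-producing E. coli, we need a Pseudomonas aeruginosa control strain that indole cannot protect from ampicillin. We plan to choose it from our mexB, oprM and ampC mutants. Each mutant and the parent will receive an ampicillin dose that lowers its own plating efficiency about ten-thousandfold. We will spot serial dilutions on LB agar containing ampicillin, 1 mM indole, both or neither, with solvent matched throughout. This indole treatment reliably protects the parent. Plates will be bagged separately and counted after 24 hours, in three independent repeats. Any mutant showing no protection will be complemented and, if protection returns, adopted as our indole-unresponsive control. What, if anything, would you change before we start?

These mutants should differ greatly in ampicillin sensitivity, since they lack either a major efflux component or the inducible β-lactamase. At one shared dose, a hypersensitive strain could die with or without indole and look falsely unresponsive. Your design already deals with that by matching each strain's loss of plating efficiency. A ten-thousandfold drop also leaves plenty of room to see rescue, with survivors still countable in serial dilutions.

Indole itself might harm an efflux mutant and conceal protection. That makes me ask why the ampicillin is tailored to each strain while the indole is not. If its benefit and harm both depend on concentration, a mutation could move the window in which benefit wins. A negative at 1 mM would then look identical to a complete loss of response. Restoring the gene would restore the parent's window, so complementation could not separate the two explanations.

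This matters because E. coli will supply a changing gradient of indole, which might include exactly the concentration that rescues your supposed negative control. I cannot work out from the genotypes whether each window moves, or how far, so the test needs to reach both sides of the parent's dose.

I would replace the single indole treatment with a series of 0, 0.05, 0.1, 0.25, 0.5, 1 and, where growth permits, 2 mM. Keep each strain's ampicillin dose and express survival relative to plates with the same indole concentration alone. Complement and adopt only a mutant that shows no reproducible rescue anywhere in the series.

Keep the concentrations in separate bags, and give the complemented strain its own matched ampicillin dose. I am confident in this design, but quite unsure that any candidate will pass.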